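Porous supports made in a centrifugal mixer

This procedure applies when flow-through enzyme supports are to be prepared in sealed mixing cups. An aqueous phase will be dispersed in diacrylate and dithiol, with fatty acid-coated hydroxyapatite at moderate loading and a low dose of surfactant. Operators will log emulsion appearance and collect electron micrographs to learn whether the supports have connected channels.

1. Disperse the powder in the monomers without surfactant. Loading everything together is convenient, but preliminary work indicates that it yields no stable emulsion.
2. Move to a shaker and incorporate two of three water portions separately. In limited experience, centrifugal mixing disperses this powder but does not form an emulsion with particles alone.
3. Dilute the surfactant with the same mass of thiol, add it, and shake in the third portion. This is the key step, giving a stable emulsion that cures with connected pores. Delaying surfactant until the water is all in leaves them closed, though that finding is also provisional.
4. Run small early, intermediate and final additions side by side, since laboratories disagree on the outcome. Fix dose, dilution and mixing so that only order varies.
5. Record separation, then fracture cured supports and look for windows, because appearance in the cup cannot reveal them.
6. Reconsider the coating and mixer if everything separates. Try less powder or more surfactant if all stable batches are closed. Otherwise, adopt the least laborious order giving stable, open supports.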